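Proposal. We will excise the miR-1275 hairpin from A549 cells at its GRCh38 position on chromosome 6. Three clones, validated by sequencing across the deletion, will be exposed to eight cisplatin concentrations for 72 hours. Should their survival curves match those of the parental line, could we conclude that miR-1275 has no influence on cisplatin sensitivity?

Review. This inference equates losing an annotated gene with losing a tiny product. When a reference leaves out part of a genome, other places able to make the same short sequence go unlisted, and genotyping says nothing about them. GRCh38 lacks most ribosomal DNA, all of which your clones would retain. Unchanged survival might therefore reflect unchanged microRNA, and you could discard a real regulator.

Specifically, miR-1275 also lies within a transcript from the ribosomal spacer promoter. Whether that becomes mature microRNA is disputed. Reports are mixed, and in at least one cell line the RT-qPCR signal does depend on the annotated gene.

Please search a complete assembly with the mature sequence and list the matches as candidate sources. Then measure mature miR-1275 in all three clones alongside parental cells and a synthetic pool without the target. Your conclusion requires the RNA to be gone. If it persists, claim only that deleting this locus leaves sensitivity unchanged.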